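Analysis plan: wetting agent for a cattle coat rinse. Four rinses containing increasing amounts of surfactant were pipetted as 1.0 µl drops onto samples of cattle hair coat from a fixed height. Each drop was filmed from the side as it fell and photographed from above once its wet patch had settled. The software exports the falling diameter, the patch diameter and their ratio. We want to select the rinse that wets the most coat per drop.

Pipetting surfactant solutions can trap bubbles, possibly more often in stronger rinses. Air enlarges the falling drop, so the exported ratio can decline while coverage improves. We will therefore rank rinses by overhead wetted area, A, at one common time. Any normalisation will use √(4A/π)/Dₗ, with Dₗ = (6V/π)^(1/3), or 1.24 mm for our liquid volume V. Because the evidence for bubbles is limited and comes from leaf work, we will inspect our own falling drops, compare their diameters with Dₗ and repeat the ranking using only bubble-free drops.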